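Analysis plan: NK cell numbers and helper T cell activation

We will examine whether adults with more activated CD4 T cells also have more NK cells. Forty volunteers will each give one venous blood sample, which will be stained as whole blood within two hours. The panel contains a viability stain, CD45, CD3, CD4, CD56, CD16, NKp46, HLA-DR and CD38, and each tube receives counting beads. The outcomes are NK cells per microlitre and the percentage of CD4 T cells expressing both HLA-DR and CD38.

Excluding CD3-positive events undercounts NK cells when they have been cultured in direct contact with activated T cells, because they can acquire CD3 there. Our samples are fresh blood and undergo no culture. We will therefore use the conventional CD3−CD56+ definition.

1. We will stain a fixed volume of blood, lyse the red cells and add a known number of beads without washing. This prevents losses during washing from distorting absolute counts.
2. We will calculate compensation from single-stained controls and inspect signal against time, removing intervals of unstable flow.
3. We will select live singlets and identify lymphocytes by bright CD45 and low side scatter. These gates remove debris, cell pairs and most monocytes.
4. We will define NK cells as CD3−CD56+ lymphocytes, placing the CD3 boundary between the negative and positive populations. CD3+CD56+ cells will be excluded, since in fresh blood they are ordinarily T cells. CD16 and NKp46 will describe the gated population.
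5. We will define helper T cells as CD3+CD4+ lymphocytes and record the percentage positive for both HLA-DR and CD38. Fluorescence-minus-one controls will guide these two boundaries, because activation markers vary continuously.
6. We will calculate NK cells per microlitre as (NK events/bead events) × (beads added/microlitres of blood stained).
7. We will apply one template to every volunteer. Samples with clots or failed acquisition will be excluded before the outcomes are compared, and each exclusion will be documented.
8. We will plot NK concentration against the activated percentage and report Spearman's correlation with a 95% bootstrap confidence interval, resampling volunteers. Each person contributes one observation.

The result will be interpreted as an association, since a single blood draw cannot show that T cell activation changes NK cell numbers.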